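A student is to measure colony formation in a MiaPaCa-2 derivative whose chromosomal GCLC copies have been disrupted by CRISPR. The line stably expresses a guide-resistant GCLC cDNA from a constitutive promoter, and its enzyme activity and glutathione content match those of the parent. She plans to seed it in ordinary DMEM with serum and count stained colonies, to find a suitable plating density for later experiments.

**1. When does GCLC disruption make ordinary medium inadequate?**

It does so when the cells are left without the enzyme. Most unsupplemented GCLC-null pancreatic cancer cells die within three to four days, partly through caspases, and vitamin E does not prevent it. Such cells are cloned and maintained in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Results differ between labs, so people growing them should check for vitamin E rescue when those supplements are withdrawn.

**2. Does the student's line have that problem?**

No. The cDNA supplies working GCLC, and the cells make a normal amount of glutathione. Whatever route kills cells after glutathione synthesis is lost, the loss that starts it is absent here. She has no need of the supplements or the withdrawal test.

**3. How should she set up the assay?**

She should treat the line like its parent. She can seed a range of densities in ordinary DMEM with serum, stain on her usual schedule, and choose the density that gives well-separated, countable colonies.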